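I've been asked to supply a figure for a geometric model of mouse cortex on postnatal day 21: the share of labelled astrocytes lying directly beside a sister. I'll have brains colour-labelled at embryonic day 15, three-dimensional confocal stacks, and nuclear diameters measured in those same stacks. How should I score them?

Shrinkage could distort distances, but scaling to nuclei in the same tissue largely covers that.

Counting doublets would give me a standing amount, and those mislead when used to infer production while removal varies. A metabolite can drop inside cells, possibly through export, without its synthesis dropping. Similarly, doublets stay near 20% of labelled astrocytes on days 4, 7 and 21 while division nearly ends, apparently because later sisters stop separating. They're a poor guide to recent division.

But the model asks only where cells sit. I won't infer any rate, and an old pair is just as adjacent as a new one.

So I'll use the ordinary count. I'll identify sisters by proximity and colour combinations rarer than 2%, call them doublets when closer than my mean nuclear diameter, about 6 µm, and report the percentage of scored astrocytes in doublets for each mouse.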